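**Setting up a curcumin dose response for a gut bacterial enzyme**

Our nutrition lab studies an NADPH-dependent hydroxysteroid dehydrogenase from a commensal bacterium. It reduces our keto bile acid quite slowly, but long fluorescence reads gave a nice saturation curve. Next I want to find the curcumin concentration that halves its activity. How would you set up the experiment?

**Best answer:** Build it around an LC-MS measurement of the reduced bile acid. Curcumin absorbs light in the region where NADPH emits, and inhibition will flatten traces that are already shallow. Wells without enzyme may then lose more signal than wells with it. Your saturation curve cannot reveal that problem, and adding curcumin to NADPH standards only changes the scale of an impossible negative rate.

First establish that a single product accumulates linearly with time. Set up triplicate curcumin dilutions with substrate a little under Km, including equal-solvent controls and curcumin blanks without enzyme. End every incubation at the same point in the linear period with cold acetonitrile. Add an internal standard, ideally isotope-labelled product, and centrifuge.

Separate product from substrate and quantify it against authentic standards. The blanks should contain none. Divide each product concentration by the control mean, then fit that fraction to 1/[1 + ([I]/IC50)^h], where h is the slope factor.

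Direct evidence is limited to AKR1C3 with indomethacin. Fluorescence could still serve if your inhibited slopes clearly exceed matched blanks and agree with product from the same wells.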